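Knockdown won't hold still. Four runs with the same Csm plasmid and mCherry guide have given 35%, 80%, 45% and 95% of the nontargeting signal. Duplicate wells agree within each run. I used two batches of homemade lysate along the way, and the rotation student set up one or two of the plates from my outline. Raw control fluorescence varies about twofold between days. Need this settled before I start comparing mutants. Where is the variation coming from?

My best bet is the lysate batch, with differences in plate setup second. Agreeing duplicates point to something shared by a whole run. Csm has to express several subunits and assemble while mCherry accumulates, so a weaker lysate can lose much more knockdown than control signal.

First, match the four results to batch, operator and raw control fluorescence. If 35% and 45% share a lysate or a person, you have a lead. Ask the student to walk through what they did, especially DNA dilutions, order of addition and time on the bench, since any head start for the reporter reduces knockdown. A head start for Csm can also erase knockdown in some systems, so add all plasmids together.

Then run one plate with both lysates, each set up by both of you from the same DNA stocks, with targeting and nontargeting reactions in triplicate. If the difference follows lysate, reserve one good batch in single-use aliquots, or titrate magnesium in the weaker one. If it follows operator, replace the outline with exact volumes and timings. If everything agrees, suspect freeze-thaw damage to lysate or energy mix, or a change of DNA prep.

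Should it still wander, lower the reporter DNA. Only express Csm first if that beats simultaneous addition side by side, each against its own nontargeting control. For the mutants, put wild type and a nuclease-dead Csm3 control on every plate, and compare within plates across three days.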